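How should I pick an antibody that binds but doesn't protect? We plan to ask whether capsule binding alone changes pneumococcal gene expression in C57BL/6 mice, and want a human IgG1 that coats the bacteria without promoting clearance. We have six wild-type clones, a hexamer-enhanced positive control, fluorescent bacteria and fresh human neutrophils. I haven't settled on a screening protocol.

Best answer: You want to certify something as inactive in one host, using a test that could be assembled entirely from another. Where activity needs help from the host, a negative result may describe only the helper you supplied.

For these antibodies the helper is complement. A wild-type anti-capsular IgG1 can do almost nothing in human serum, yet promote phagocytosis in mouse serum and protect mice, probably owing to the change of complement. This is known for just one antibody, but if yours behaves similarly, you could attribute to binding alone a response that really reflects immune attack.

So screen in serum from your C57BL/6 mice. Despite its weak reputation, mouse serum works with human neutrophils at 2.5%; raise that only if the positive control barely clears background. Titrate each clone twofold from 8 µg/mL, alongside an irrelevant IgG1 and a no-antibody well. Repeat each with mouse serum heated at 56°C for 30 minutes, which should abolish complement-dependent uptake. Reject clones that are active in mouse serum, and check the remainder against irrelevant IgG1 for bacteremia and survival before calling any of them nonprotective.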